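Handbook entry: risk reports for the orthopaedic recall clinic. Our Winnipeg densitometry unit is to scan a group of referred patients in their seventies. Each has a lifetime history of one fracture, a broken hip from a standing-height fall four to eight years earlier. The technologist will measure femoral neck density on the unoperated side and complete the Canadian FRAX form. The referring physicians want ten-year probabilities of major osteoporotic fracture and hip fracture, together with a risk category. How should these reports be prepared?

Report the probabilities as FRAX calculates them. Some old fractures do call for a correction in Manitoba referral patients. After a clinical vertebral fracture or at least two fractures, the major osteoporotic probability runs low and is multiplied by 1.3. After at least two fractures, the hip probability is also multiplied by 1.7. These patients, however, have each had a single hip fracture, and that history brings no clear excess over either prediction.

1. Confirm the site, date and number of fractures against the chart. Count clinically diagnosed, low-trauma breaks other than those of the skull, cervical spine, hands, ankles and feet. The count matters because the form records only whether a fracture has ever occurred.
2. Measure femoral neck density on the intact side. Surgical hardware would invalidate a reading from the repaired hip.
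3. Select the Canadian model, enter the density and the other clinical risk factors, and answer yes to previous fracture. That answer already raises the estimate to reflect the patient's history.
4. Copy both probabilities into the report without a multiplier. A broken hip is a serious event, but its seriousness does not show that the calculator has underrated the next ten years. A modest excess of further hip fractures remains possible, though it is not clear enough to warrant a correction.
5. Assign the risk category under the clinic's guideline. Guidelines often place anyone with a previous hip fracture in the high-risk category whatever the score, so a modest percentage should not be presented as reassurance.
6. State the fracture history beside the figures. The physician can then see what the category rests on, and staff can reassess the calculation if another fracture occurs.

For this recall group, issue the standard FRAX report with both numbers unchanged and the hip fracture clearly noted.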